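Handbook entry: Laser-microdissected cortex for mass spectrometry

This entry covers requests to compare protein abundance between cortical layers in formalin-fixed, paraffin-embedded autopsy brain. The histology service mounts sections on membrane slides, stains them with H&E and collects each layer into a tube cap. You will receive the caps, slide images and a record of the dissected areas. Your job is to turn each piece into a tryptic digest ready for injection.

These samples arise from staining to guide dissection, so dye accompanies protein into the lysate. Reducing and alkylating at that stage, as usual, can leave as little as a fifth of the expected peptide.

1. Extract and de-crosslink in 2% SDS, 300 mM Tris, pH 8. **Withhold DTT and iodoacetamide**, because later washes cannot be trusted to undo the loss.
2. Shake cleared lysate with 200 µg of SP3 beads and 2.5 volumes of acetonitrile for 10 minutes to capture protein.
3. Rinse twice in 70% ethanol and once in acetonitrile. Rinsing now preserves yield, probably by removing eosin.
4. Add 80 µL of 50 mM ammonium bicarbonate. To reduce and cap cysteines, use 10 mM DTT (50 °C), then 20 mM iodoacetamide (22 °C, dark), for 45 minutes each.
5. Incubate with 1:50 trypsin overnight at 37 °C, then repeat the dose for four hours to finish digestion.
6. Remove lingering SDS by adding formic acid to 1%, then acetonitrile to 95%. Bind for 10 minutes, rinse with acetonitrile and elute in 2% DMSO.
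7. Compare fluorometric peptide yield with equal amounts of unstained tissue, because validation remains limited.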